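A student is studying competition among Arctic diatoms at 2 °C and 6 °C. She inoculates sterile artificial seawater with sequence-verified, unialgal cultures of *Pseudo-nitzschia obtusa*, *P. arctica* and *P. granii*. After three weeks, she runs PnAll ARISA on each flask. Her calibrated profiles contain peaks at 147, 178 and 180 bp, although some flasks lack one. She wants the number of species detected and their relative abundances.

**1. Most people would first count the peaks and divide each by total signal. When does that mislead?**

It misleads in natural polar samples, where PnAll also amplifies *Fragilariopsis oceanica* at 190 bp and unidentified peaks may represent other genera.

**2. Could that happen in these flasks?**

No. The sterile medium received only three verified cultures, and every peak matches one of them.

**3. How should she proceed?**

She should count each flask's peaks and divide each height by their sum, as usual. The resulting proportions describe amplified ITS1 copies rather than cells.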